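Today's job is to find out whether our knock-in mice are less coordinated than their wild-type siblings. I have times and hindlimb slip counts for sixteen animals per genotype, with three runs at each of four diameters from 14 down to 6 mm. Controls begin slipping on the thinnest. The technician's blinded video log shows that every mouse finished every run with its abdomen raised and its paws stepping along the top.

I should compare times and slips as usual, at every diameter, using each mouse's averages and correcting for four comparisons. Those measures can mislead when impaired mice crawl about as fast as others walk, which is why runs first need sorting into walks, crawls and failures. Our log already shows that every run was a walk, so no switch to crawling can be concealing anything. Labs report mixed findings on that effect, and I will check the footage again for the next cohort. For this one, the ordinary analysis stands.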